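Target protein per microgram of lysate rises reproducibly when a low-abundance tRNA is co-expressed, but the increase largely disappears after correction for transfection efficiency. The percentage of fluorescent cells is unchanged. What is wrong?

Most likely the tRNA is also boosting your transfection marker, so the correction divides out a real effect. This assumes you correct by fluorescence intensity or another protein readout. An unchanged percentage of positive cells suggests similar delivery, although it says little about plasmid copies per cell.

The possibilities, in order, are:

1. The marker is translated better. Even a codon-optimized marker that nearly lacks the matching codon can respond, as GFP does to tRNA-Thr(UGU) in HEK293 cells, possibly through wobble reading. Titrate the tRNA against the marker alone, and correct by it only if it stays flat.
2. Each positive cell receives or transcribes more plasmid. This is plausible if the mixes differ in total DNA or the filler carries a competing promoter. Match DNA mass and backbone, using an unrelated tRNA as the control.
3. Translation rises generally. If the unrelated tRNA gives the same gain, the effect is probably not codon specific.

To separate these, transfect target and marker with empty backbone, your tRNA or the unrelated tRNA, then measure both proteins and both mRNAs. Treat the RNA with DNase and include no-RT controls, because plasmid carries over. More protein per mRNA supports a translation effect. If both mRNAs rise, check plasmid levels by qPCR, since better decoding can also stabilize transcripts.

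If it remains ambiguous, recode the target to remove the relevant codons and look for a smaller response, since synonymous versions may still benefit. Meanwhile, report target and marker separately, each per microgram of lysate and averaged over independent transfections.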